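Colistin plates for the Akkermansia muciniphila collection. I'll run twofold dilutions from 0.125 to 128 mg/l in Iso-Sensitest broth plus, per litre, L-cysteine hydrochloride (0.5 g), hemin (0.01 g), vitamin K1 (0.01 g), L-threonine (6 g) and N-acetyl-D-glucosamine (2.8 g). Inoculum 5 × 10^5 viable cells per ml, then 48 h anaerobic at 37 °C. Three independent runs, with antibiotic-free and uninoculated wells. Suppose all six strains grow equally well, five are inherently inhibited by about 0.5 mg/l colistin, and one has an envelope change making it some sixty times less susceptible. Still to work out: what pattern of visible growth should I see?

I should see five strains turbid at 0.125 and 0.25 mg/l and clear from about 0.5 mg/l upward. The sixth should be turbid through 16 mg/l and clear at 32, 64 and 128 mg/l. All antibiotic-free wells should be turbid and all uninoculated wells clear.

Sixty times 0.5 mg/l is 30 mg/l, and the next concentration in the series is 32 mg/l. That puts the resistant strain six doubling dilutions above the others, with both endpoints inside the eleven-concentration range. Since all six grow equally well, slow growth will not make one look more susceptible at 48 h.

Could the supplements interfere with colistin enough to blur that split? Colistin is a cationic peptide that binds lipopolysaccharide, so the main ways a medium weakens it are by supplying competing calcium or magnesium, or by binding the drug. These additions supply no appreciable calcium or magnesium. The two abundant ones, threonine at roughly 50 mM and N-acetylglucosamine at roughly 13 mM, carry essentially no net charge at culture pH. Cysteine is a reducing agent, but colistin has no disulfide for it to break, and hemin and vitamin K1 are present at only about 15 to 20 micromolar. All strains also share the same broth, so any modest change in drug activity would move their endpoints in the same direction. Hiding a sixtyfold difference would take a large, strain-specific effect, and nothing in this recipe suggests one.

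Across the three runs, endpoints may vary by one well, giving about 0.25 to 1 mg/l for the five and 16 to 64 mg/l for the sixth. Those ranges are still far apart. I'll keep the medium as planned and record the median MIC for each strain, expecting the envelope variant to stand out in every run.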